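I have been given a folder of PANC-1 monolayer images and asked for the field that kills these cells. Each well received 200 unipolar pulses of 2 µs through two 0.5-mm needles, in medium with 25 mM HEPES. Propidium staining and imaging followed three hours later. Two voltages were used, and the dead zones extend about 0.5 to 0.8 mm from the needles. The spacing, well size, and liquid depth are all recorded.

Can I trust a simulation that treats the medium as uniform? I would doubt it for lethal pulses of about 100 µs or longer, which can insulate a thin cathode with gas and call for a wider one. These lasted 2 µs, comfortably within the range of 10 µs or less where matching needles serve. The images also come after resealing and well before overnight repopulation could shrink the lesions. I can analyze them as they are.

I will model the recorded geometry at 1 V and extract the field per volt, e, about 5 µm above the plastic. In each image I will measure r from the anode center to the lesion edge, at right angles to the line between the needles. Multiplying e(r) by the applied voltage gives the threshold for this pulse duration, count, and rate.

Not every lab gets consistent results this way, so I will confirm that the two voltages give different radii but the same threshold. I will also run one train over a thermochromic sheet to check warming.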